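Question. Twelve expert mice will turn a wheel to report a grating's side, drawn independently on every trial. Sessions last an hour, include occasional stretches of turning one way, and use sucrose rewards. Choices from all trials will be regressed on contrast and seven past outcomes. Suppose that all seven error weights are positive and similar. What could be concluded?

Model answer. Correlated stimuli could mimic repetition, but independent draws exclude that. The weakness is that each weight summarises two kinds of behaviour. When unlike components share a score, one can conceal what another does. A plant resistance gene can greatly reduce yellowing yet look feeble on a combined severity scale, because leaf curling persists and dominates the rating.

Here the one-way stretches dominate. Experts seldom err while attending, so disengaged runs supply a disproportionate share of errors, each followed by the same choice. We could not conclude that errors make attentive mice repeat. Pooling can turn switching into apparent repetition, and positive weights that barely decay are a sign of this contamination.

Check for the other sign, repetition rising over consecutive errors. As the primary analysis, fit a hidden Markov model with a logistic choice rule in each state (a GLM-HMM), comparing one to four states on held-out sessions. Assign trials at a posterior probability above 0.8, and refit engaged and disengaged trials separately. Negative engaged weights would suggest switching.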